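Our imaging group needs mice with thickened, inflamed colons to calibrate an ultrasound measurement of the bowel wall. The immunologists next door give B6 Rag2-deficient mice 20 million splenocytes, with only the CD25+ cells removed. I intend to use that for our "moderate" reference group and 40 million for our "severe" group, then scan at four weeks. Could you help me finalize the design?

Your "severe" group could have normal colons. Doubling supplies about 6 million conventional CD4 cells, which, alongside B cells and leftover CD25−Foxp3+ cells, can reestablish immune regulation even though the mixture's proportions are identical.

Give both groups about 3 million CD4+CD25− cells instead. Divide that number by their measured fraction to get the total, usually near 20 million splenocytes. Obtain your severity range by scanning at different times, and grade each colon by matched histology. The protective threshold is uncertain, so test any higher dose beside the standard before relying on it.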